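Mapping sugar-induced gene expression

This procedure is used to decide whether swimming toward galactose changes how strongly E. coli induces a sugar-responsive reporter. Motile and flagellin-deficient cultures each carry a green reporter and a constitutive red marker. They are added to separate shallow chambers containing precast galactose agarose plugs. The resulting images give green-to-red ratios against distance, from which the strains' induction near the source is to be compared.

A quick comparison could mistake missing cells for altered induction. Non-swimmers can leave the plug's margin empty, probably because they cross undisplaced liquid there very slowly.

1. Count cells in 10 µm bands from the gel edge, to reveal any gap before the plateau.
2. Discard ratios from nearly empty bands, because these measure background.
3. Near the source, compare against a swimming receptor mutant carrying both reporters, because it can get there.
4. Inspect freshly loaded non-swimmers around a sugar-free plug, because the gap is documented in only one chamber design.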